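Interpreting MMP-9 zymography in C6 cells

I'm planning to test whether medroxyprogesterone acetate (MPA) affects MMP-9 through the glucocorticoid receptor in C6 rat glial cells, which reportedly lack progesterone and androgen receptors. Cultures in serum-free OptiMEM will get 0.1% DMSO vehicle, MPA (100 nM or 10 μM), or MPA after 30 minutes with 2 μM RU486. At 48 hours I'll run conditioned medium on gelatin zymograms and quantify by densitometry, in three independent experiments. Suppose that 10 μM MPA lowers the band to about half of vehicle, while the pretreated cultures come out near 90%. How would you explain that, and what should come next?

If a glucocorticoid receptor explanation later proved wrong despite clean vehicle lanes, the likeliest unseen step would be an action of RU486 itself, since no culture receives it alone. An independent increase in MMP-9 could offset MPA's suppression and resemble blockade.

To turn 50% into 90%, RU486 would have to raise MMP-9 about 1.8-fold by itself. The obvious route is relief of background glucocorticoid suppression, but serum-free medium supplies little steroid to antagonize. Its partial agonist activity would tend to lower MMP-9, as would toxicity, and neither would create a rescue. A large independent increase is therefore possible but unlikely.

A second route to error is that RU486 also blocks progesterone receptors, whose absence here is only reported. A functional population would be needed to carry most of the response, and it should be largely saturated by 100 nM MPA. An effect that grows substantially between 100 nM and 10 μM would argue further against it. MPA is also an established glucocorticoid receptor agonist, and RU486 binds that receptor considerably more tightly, so substantial blockade is reasonable despite the fivefold excess of MPA.

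The best explanation is that MPA lowers MMP-9 accumulation mainly through the glucocorticoid receptor, probably by repressing NF-κB- and AP-1-driven transcription, with RU486 preventing about four-fifths of the decrease. The remaining 10% could be incomplete competition or densitometric variation and does not require a second pathway. The next experiment should include RU486 alone, expected to lie near vehicle, and dexamethasone at about 100 nM with and without RU486, expected to reproduce the suppression and rescue. Receptor knockdown would then test the assignment directly, while MMP-9 mRNA and viable cell counts would show whether the decrease reflects lower expression per cell.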